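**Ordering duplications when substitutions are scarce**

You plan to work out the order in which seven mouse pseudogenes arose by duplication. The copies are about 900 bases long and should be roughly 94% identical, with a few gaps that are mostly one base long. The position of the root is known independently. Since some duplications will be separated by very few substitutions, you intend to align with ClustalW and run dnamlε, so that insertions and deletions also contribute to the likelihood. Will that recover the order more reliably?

**What to expect.** Do not count on it. On small trees of simulated DNA this similar, dnamlε gets 15–20% more trees right, in relative terms, when given the true alignment. After ClustalW alignment, it does no better than treating gaps as missing data, and sometimes slightly worse. Real pseudogenes might well suffer the same loss.

**Cause.** Mistakes in the alignment remove the gain. Perhaps unrelated bases get packed into the same column, or perhaps the gaps are placed in ways that repeat the aligner's guide tree.

**Procedure.**

1. Build a working tree by maximum likelihood with gaps treated as missing. Duplication order is a question about branching.
2. Use that tree as a rough guide to simulate about 300 seven-copy families, each 900 bases long, at 94% identity and with realistic gap lengths. Include plausible alternative shapes, especially if some copies could be evolving faster than others.
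3. Save each generating tree and delete every gap character from the sequences. Keeping the simulator's alignment would hide the very errors you need to assess.
4. Realign each family with the ClustalW settings intended for the mouse copies.
5. Infer two trees from each realignment, one with the indel model and one with gaps missing, and check both against the generating topology.
6. Let b be the number of families that only the indel model gets right, and c the number that only the other method gets right. The lead exceeds sampling error, approximately, when b − c > 2√(b + c). Use an exact sign test if these counts are small.

Do not substitute a score that includes relative branch lengths. With short indels, dnamlε can win on that score without ordering the branches any better.

**Decision.** Adopt dnamlε if it passes step 6. Otherwise, report the duplication order from the tree in step 1.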